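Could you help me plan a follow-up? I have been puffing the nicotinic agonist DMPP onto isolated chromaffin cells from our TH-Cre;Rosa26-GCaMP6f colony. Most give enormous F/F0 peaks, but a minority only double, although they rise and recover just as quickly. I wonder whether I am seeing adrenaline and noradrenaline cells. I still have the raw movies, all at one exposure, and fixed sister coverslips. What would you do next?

A cell's baseline contains its own autofluorescence, A, as well as resting GCaMP fluorescence, G. A true fold change R thus appears as 1 + (R − 1) × G/(G + A). If GCaMP supplies a tenth of the baseline, an elevenfold response merely doubles the signal. Since TH-Cre can leave cells barely fluorescent despite the Rosa26 locus, I would investigate expression before subtypes.

Start with your movies. Subtract cell-free background and graph each peak ratio against resting brightness. If the minority are dim, noisy and prone to bleaching, with ordinary rise times and half-widths, weak expression is the leading explanation. If they are bright, consider high resting calcium. If brightness matches, pursue physiology.

Next, stain your coverslips for GFP and tyrosine hydroxylase, and estimate A from live reporter-negative cells. The autofluorescence account is plausible but unproven.

Present the bright and dim groups separately, each with its count, amplitude and kinetics, without claiming reduced calcium entry. For later cultures, try Sox10-Cre in several mice, as it tends to label chromaffin cells more evenly.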